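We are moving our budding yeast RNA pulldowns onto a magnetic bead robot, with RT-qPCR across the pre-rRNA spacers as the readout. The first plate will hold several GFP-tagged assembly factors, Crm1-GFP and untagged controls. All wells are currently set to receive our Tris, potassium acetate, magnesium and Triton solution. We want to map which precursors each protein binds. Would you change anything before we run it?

Give Crm1 its own binding and wash buffer. Your solution suits the assembly factors but can release all of Crm1's pre-ribosomes, and qPCR cannot measure what was washed away.

Fill its wells, and matched untagged wells, with 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mm sodium vanadate and 0.2% NP-40. This should retain 35S, 27S and 20S without supplementary Ran. Validation is sparse, so run the same Crm1 extract in both solutions. Trust no negative unless pre-40S and pre-60S cargoes are enriched.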